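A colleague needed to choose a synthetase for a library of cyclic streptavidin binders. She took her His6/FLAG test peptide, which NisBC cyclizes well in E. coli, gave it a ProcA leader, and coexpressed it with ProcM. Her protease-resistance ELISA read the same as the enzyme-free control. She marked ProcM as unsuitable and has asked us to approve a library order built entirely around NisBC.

Before ordering, replace FLAG with HA and retest ProcM alongside the original construct, each with an enzyme-free control. Her tags are part of the substrate. The highly charged FLAG can suit NisBC yet prevent ring formation by ProcM, even with the correct leader, so she may be rejecting a working enzyme. The more neutral HA can restore cyclization, although the evidence is narrow and charge is only the suspected cause. If the HA peptide resists digestion above background, ProcM is a candidate again. Choose the library's enzyme after that result.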